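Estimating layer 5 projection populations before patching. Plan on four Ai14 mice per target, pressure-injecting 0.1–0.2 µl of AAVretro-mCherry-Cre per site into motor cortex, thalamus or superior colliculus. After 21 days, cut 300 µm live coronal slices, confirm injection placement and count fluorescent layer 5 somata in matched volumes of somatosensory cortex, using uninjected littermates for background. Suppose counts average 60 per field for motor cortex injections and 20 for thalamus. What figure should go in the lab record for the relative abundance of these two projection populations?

The arithmetic gives 60 divided by 20, or 3 to 1. Each count, however, is the number of neurons projecting to a target multiplied by the fraction that became labelled. The ratio measures abundance only if that fraction is similar for both pathways.

The first difficulty is viral tropism. AAVretro must enter axon terminals and reach the nucleus, and its efficiency varies widely between pathways. It labels many corticocortical and layer 5 descending projections well, but labels layer 6 corticothalamic neurons poorly. Restricting counts to layer 5 avoids that worst case without establishing equal uptake at cortical and thalamic terminals. The Cre reporter makes even weak infection bright, but cannot reveal a neuron the virus never entered.

The second difficulty is coverage. An injection of 0.1–0.2 µl reaches only part of either target. Layer 5 axons from somatosensory cortex end in focal, topographically arranged patches in higher-order thalamus, chiefly the posterior nucleus, while their motor cortex terminals have a different spread and density. An injection can be correctly placed and still miss many of the axons arising from the counted field. A threefold difference in combined uptake and coverage would explain the whole result, and differences of that size are entirely plausible. Matched counting volumes, uninjected littermates and additional mice do not correct this bias.

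No relative abundance figure should therefore be recorded from these data. The entry should read: "Mean labelled layer 5 somata per field were 60 after motor cortex injection and 20 after thalamic injection, four mice each; labelling ratio 3:1 with AAVretro-Cre, uncorrected for uptake and coverage." That is a useful guide to the cells available for patching. Estimating abundance would require a tracer with different uptake, such as cholera toxin B subunit or Fluoro-Gold, injected across each terminal field until counts plateau, with labelled cells expressed as a fraction of NeuN-positive layer 5 neurons.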